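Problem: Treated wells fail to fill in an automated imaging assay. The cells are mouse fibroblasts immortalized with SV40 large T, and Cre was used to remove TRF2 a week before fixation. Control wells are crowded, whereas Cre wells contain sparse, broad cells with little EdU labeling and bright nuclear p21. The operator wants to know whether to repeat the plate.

The usual response is to blame the reagents because large T should prevent p53 from arresting cells. However, large T leaves the gene in place, and persistent telomere damage can probably activate more p53 than it restrains. Expect p21 induction and arrest here.

Before repeating anything, check that the line has no known Trp53 defect. Measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR in spare deleted and undeleted wells. A joint rise supports an active pathway, whereas p21 alone can rise without p53. Other inactivating oncoproteins need their own check.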